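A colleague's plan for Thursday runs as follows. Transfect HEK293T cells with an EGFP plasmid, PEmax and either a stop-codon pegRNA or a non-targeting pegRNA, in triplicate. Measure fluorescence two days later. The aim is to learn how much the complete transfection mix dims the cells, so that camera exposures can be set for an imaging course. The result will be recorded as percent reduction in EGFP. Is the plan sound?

Compare the targeted wells with the non-targeting wells, exactly as planned, and calculate 100 × (1 − targeted ÷ non-targeted). Extra controls become necessary when a fall in plasmid reporter protein is credited to editing, because a targeted nickase without reverse transcriptase also gives modestly less protein than a non-targeted editor. Here the question is how much the whole treatment dims the cells, and any dimming counts toward the exposure setting, whatever produces it. The non-targeting guide is the right control, and neither nickase wells nor sequencing is needed. Go ahead on Thursday.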